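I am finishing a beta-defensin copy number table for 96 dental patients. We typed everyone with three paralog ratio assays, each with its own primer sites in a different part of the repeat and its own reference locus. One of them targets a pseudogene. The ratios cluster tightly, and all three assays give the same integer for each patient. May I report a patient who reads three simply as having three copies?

Your three assays bind at separate sites and agree in every patient, which is the evidence that matters. A clean integer can be one too low when it rests on a single primer pair, because a variant under a primer can hide a copy. Here, that variant would lower only one assay and leave the other two disagreeing with it. You see no such disagreement, even with the pseudogene assay. Report the consensus integers as copy numbers, with three as three, and describe the assays in your methods. No further typing or caveat is needed.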